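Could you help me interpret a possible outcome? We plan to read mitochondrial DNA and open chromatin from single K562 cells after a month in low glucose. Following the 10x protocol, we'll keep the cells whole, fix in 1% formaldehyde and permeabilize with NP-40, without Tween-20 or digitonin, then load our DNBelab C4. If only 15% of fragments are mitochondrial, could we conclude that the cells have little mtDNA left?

The usual worry would be that you had washed the mitochondria away, but that chiefly afflicts nuclei preparations, and your cells stay whole.

I'm more interested in your use of a preparation from one platform on another. Whatever a preservative does to a sample is passed on to the enzymes downstream, and a change that one system tolerates may hinder the next. Molecules that are present but hard to copy then look scarce.

Here, formaldehyde leaves protein–DNA crosslinks, which may obstruct the polymerase after C4 encapsulation. That explanation is unproven, but 10–20% mitochondrial fragments is what to expect from ordinary cell lines fixed this way on C4. You could be blaming glucose restriction for a figure produced by the preparation.

Formaldehyde transfers poorly to C4, so use cold absolute methanol. The evidence covers few cell lines, but expect a mitochondrial share nearer 60–70%, with better transcription start site enrichment. Resuspend washed cells in 1 mL of precooled methanol for 10 minutes on ice. Spin at 300 × g for 5 minutes at 4°C, wash in cold PBS, and permeabilize in your buffer with 0.1% NP-40 for 10 minutes on ice. Prepare cells grown in normal glucose alongside, also in methanol, and judge any depletion against those.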